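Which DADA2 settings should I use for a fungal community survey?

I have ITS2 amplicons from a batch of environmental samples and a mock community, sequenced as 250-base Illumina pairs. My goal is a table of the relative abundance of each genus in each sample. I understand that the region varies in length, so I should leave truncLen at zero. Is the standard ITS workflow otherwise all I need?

Add one stage: trim every read with a sliding quality window before you filter.

In certain fungi, ITS2 forward reads lose quality abruptly partway through. The default truncQ=2 leaves most of those bad tails attached, so the reads either exceed the expected-error limit or fail to merge. Even a dominant genus can disappear, inflating everything else. Raising maxEE is unlikely to rescue it, since the tails still obstruct merging.

1. Strip primers and read-through, then view forward and reverse quality for each sample. Look for sudden drops or widening quartiles confined to some samples. A rare affected fungus may show neither.
2. Put all samples through Trimmomatic in paired-end mode with SLIDINGWINDOW:5:20. Each read is cut where its five-base mean quality first falls below 20. Continue with pairs whose mates both survive.
3. Call filterAndTrim with truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50. Learn errors from that output, denoise and merge.
4. Divide the pairs remaining at each stage by the sample's raw count, and follow up unusually heavy losses.
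5. Rerun without Trimmomatic. For every genus in every sample, compute log2(trimmed relative abundance / untrimmed relative abundance), and list newly detected genera separately. Look at counts as well, because restoring one genus shrinks the others' shares.
6. Compare the output with your mock, which should contain fungi you expect, and with any cultures or visible growth. A mock mixed by DNA mass will agree only roughly, as genome size and ITS copy number vary.

Watch for long amplicons dropping out. Merging requires the two trimmed lengths to total at least the amplicon length plus 12 bases by default. If they fall short, trim more gently, concatenate the mates or use forward reads alone. Your downstream tools must also accept variable read lengths.

The evidence is narrow: the cause and prevalence of the collapse are unsettled, and these settings may not be the best. Steps 5 and 6 show whether they help your samples.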